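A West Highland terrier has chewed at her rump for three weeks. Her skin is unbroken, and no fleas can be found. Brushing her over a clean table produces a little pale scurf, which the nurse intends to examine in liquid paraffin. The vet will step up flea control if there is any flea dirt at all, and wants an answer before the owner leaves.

Reserve half of the dry, hair-free scurf for white blotting paper. Scatter it on, add three drops of water, allow ten minutes' drying, then tap off the debris and look for reddish halos. Scan the remainder in paraffin at ×40 total magnification for dark red commas or round particles. A single halo or typical particle counts as positive, provided bloody crusts were kept out.

The slide alone may miss roughly half of the dogs detectable this way, chiefly those with traces. A speck is easily overlooked in oil, while its dissolved blood leaves a conspicuous stain.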